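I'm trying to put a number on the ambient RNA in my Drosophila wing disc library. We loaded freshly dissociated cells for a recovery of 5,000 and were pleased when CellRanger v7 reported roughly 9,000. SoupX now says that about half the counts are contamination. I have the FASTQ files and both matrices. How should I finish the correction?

Those 4,000 extra cells stand out. They may be empty droplets, which can multiply SoupX's estimate and make it subtract real expression. Plot a log-UMI histogram. If there is a separate low peak, rerun with `--force-cells=6000`, going higher if that peak disappears entirely. Cut at the valley between the peaks, keeping low-count groups only if they have their own markers. Recluster and estimate again using the full raw matrix. Whole cells commonly give 10% or less. The cap is only a starting guess, so check that nearby values agree before correcting.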